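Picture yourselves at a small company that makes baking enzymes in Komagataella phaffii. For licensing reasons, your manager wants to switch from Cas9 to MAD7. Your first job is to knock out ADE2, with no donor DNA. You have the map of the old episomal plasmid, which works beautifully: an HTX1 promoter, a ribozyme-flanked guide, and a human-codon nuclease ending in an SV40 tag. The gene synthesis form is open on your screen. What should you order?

You will be tempted to swap only the enzyme and its guide. Expect hardly any mutants if you do, because the SV40 nuclear localization signal usually serves MAD7 badly here. Replace it with the signal from the yeast's own Set7 protein. Then copy, base for base, a human-codon gene already validated with Set7, and forbid reoptimization. Why so fussy? Different human optimizations can leave you with anything from a minority of colonies edited to nearly all. Choose gene and signal together. The evidence is limited, so check your pair by disrupting GUT1 first.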